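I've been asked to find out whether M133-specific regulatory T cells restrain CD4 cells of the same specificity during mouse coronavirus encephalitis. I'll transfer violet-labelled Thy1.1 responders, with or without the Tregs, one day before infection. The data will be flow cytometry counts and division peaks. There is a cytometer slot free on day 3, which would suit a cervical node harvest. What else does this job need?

That slot alone would mislead me. On day 3 these Tregs increase responder numbers and dye dilution in the node while lowering numbers in spleen and brain, so suppression would look like enhancement. Node counts then fall below control on day 4 and exceed it on day 5.

I need absolute responder counts from all three tissues, with transferred Tregs gated out, plus node and spleen dye profiles. Fewer, less-divided responders in both lymphoid organs will support suppression that day. I'll book both groups for days 3, 4 and 5.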